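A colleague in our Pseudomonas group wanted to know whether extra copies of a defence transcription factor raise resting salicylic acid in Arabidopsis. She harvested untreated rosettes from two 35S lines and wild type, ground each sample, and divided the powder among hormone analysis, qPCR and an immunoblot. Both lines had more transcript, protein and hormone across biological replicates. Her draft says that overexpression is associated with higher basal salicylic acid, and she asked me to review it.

An expression measurement describes the tissue in the condition and at the time it was collected. That causes trouble when healthy leaves are used to vouch for infected ones. A day or so after Pseudomonas infiltration, 35S output may be lower, unchanged or higher, and the differences between labs remain unexplained. Wild type may also catch up in transcript by inducing its native gene. Anyone making a claim about infection should therefore test their own infiltrated leaves against infected wild type when the phenotype is read.

Her rosettes were untreated, and her claim is about resting plants. Expression and hormone even came from the same powder, so she has established overexpression exactly where and when it matters.

The ordinary analysis is correct. She should normalise transcript to stable reference genes, protein to loading and hormone to tissue mass, then compare each line with wild type and report the variation among replicates. Agreement between independent lines makes an insertion effect unlikely. I recommend keeping the sentence as written, with no further experiment.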